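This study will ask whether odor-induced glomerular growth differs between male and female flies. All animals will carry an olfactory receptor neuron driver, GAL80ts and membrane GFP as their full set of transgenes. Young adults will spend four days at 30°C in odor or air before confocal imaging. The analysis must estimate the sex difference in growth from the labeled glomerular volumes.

Volumes will be measured blind and modeled by sex, exposure and their interaction, allowing for shared vials. Full induction would be a concern if the driver also expressed tetanus toxin light chain, because it can damage these axons even in adult-only use, making injury look like an effect of silencing. Here the shift switches on only a label, and every group receives the same heat. We will therefore retain 30°C induction, add no aging period, and report the interaction as the sex difference in growth.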